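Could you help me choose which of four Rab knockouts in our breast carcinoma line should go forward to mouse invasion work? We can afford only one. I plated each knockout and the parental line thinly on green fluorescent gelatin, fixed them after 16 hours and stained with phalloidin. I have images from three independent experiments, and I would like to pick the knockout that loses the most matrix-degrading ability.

Before ranking anything, split the dark spots into those inside and outside a filled actin mask. Protease released on vesicles can digest gelatin far from cells, and this may change much more than digestion underneath. Under-cell scoring misses that change, and pooling dilutes it, so you could choose the wrong knockout.

At matched density, compare inside spots per degrading cell and outside spots per unit of cell-free area. Then track live cells on the same gelatin. If the parental cells leave more distant spots without moving faster, extra travel is an unlikely explanation.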